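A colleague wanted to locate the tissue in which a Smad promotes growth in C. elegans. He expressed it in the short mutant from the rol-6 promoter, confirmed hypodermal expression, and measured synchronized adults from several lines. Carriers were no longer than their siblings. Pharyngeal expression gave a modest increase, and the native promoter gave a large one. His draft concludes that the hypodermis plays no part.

The data do not yet justify excluding the hypodermis. Cuticle collagen promoters, including rol-6 and dpy-7, can be demonstrably active there and still fail to rescue through a Smad. Confirming expression does not settle whether the driver suits a signaling protein.

Two additions matter most. First, he should move the same cassette behind elt-3, the better starting choice for this tissue, and treat even partial recovery as informative. Second, he should co-inject his existing rol-6 construct with the pharyngeal constructs, ideally covering muscle with myo-2 and marginal cells with marg-1. An apparently inert construct can lift modest pharyngeal rescue much closer to the native level.

He should measure several lines per condition after all animals have begun laying, and calculate gain as 100 × (array-bearing mean / sibling mean − 1). If the combination exceeds the pharyngeal drivers alone, that supports a hypodermal contribution, though it does not prove a normal requirement.

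Findings on these promoters are not uniform between laboratories. Comparing elt-3 and rol-6 in his own allele will show whether the preference holds here.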